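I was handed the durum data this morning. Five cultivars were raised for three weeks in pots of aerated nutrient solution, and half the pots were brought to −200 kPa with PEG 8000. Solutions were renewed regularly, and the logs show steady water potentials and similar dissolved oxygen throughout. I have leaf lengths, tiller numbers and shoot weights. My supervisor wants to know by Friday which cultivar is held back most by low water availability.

These roots hung in liquid, with nothing to push through. In soil I would hesitate, because drying to −200 kPa can take even loose loamy sand from about 0.3 to 1 MPa resistance, and 0.75 MPa stunts well-watered wheat. The ranking could then mostly reflect root impedance. Solution cannot harden, so I will do the normal analysis. I will divide each cultivar's stressed mean by its control mean, test the cultivar-by-treatment interaction, and report the lowest ratio, with its uncertainty, as the greatest sensitivity to low water potential.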